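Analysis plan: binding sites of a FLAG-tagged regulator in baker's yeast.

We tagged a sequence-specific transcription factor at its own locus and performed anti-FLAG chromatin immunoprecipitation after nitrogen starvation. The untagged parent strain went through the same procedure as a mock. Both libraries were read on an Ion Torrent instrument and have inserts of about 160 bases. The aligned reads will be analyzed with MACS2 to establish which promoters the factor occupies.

The mock will be tested before it is adopted as the control. Given a mock, MACS2 estimates local background from it instead of from the surrounding 10 kb of ChIP. Mock pulldowns often recover little DNA, and their patchy coverage can understate background and create peaks.

We will make two runs with `-g 1.2e7 --nomodel --extsize 160 -q 0.05`, differing only in whether `-c mock.bam` is present. After excluding known artifact regions from both, we will compare counts and overlaps, treating a severalfold gain with the mock as suspect. Repeating at `-q 0.01` will expose borderline calls.

Shared peaks and those unique to each run will be assessed separately for summit height over flanking ChIP coverage and for motif frequency against matched random regions. If the mock mostly contributes flat, motif-poor calls, we will take the no-control list and discard sites with obvious mock pileups. If it mostly removes artifacts or contributes convincing sites, it stays.

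Support for this precaution is narrow, so we assume neither outcome. We will verify established targets and report every count.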